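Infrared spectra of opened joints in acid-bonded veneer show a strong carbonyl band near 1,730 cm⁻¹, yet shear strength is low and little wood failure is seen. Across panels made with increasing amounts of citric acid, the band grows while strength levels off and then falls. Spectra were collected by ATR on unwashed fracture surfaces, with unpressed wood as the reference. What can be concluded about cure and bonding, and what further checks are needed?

The spectra establish that carbonyl groups are abundant at the surface, but they do not establish cure. The acid groups of citric acid absorb at about 1,700 to 1,750 cm⁻¹, overlapping both new esters and those native to hemicellulose, so an unwashed surface will give a growing band whether or not anything has reacted. Even a true ester may be attached at only one end and carry no load across the joint.

The likeliest explanation is that excess, partly reacted acid forms a weak layer, which fits the low wood failure. Poor contact could also contribute to the generally low strength. Acid damage is possible at the highest loadings, but would tend to produce shallow, brittle wood failure.

The checks, in order of usefulness, are these:

- Wash fracture pieces in water until the washings are no longer acidic, dry them and repeat the ATR. Titrate the washings too. A large loss of the band indicates free acid or soluble products.
- Treat washed pieces briefly with dilute sodium bicarbonate, then rinse and dry. Remaining acid groups shift to carboxylate near 1,580 cm⁻¹, leaving the ester band. Avoid strong alkali, which hydrolyses esters.
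- Compare with acid-free pressed wood and coated, unheated wood, washed identically. Normalise to the lignin band near 1,510 cm⁻¹ and average several spots, since ATR contact varies.
- Soak intact joints overnight. Rapid separation points to inadequate crosslinking.
- Examine both fracture faces under a microscope. Residue on both suggests a weak adhesive layer, untouched glossy patches suggest poor contact, and short, dark fibres suggest degradation.

For the next panels, use the loading at which strength first levels off. If you coat both mating faces, also try that same total on just one. Two coated faces can bond poorly, possibly by hindering wood contact, and this separates placement from dose. Dry the coated veneer to about 5% moisture, and confirm with a thermocouple that the bond line reaches 180 °C. Compare 10 and 20 minutes at that temperature. Rising wet strength with less extractable acid would confirm undercure. If ester is retained but strength stays low, move on to smoother veneer and higher pressure.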